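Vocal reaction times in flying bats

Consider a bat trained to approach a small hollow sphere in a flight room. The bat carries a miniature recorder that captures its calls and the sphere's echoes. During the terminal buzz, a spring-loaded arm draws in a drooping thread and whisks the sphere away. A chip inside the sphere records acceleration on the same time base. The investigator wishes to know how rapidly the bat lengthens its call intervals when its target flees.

A reaction time should start when the stimulus becomes available to the animal. The chip responds earlier, while the thread straightens and the sphere pivots towards the arm. Neither event has much effect on the echo, yet together they may last as long as the reaction, doubling its apparent duration. Position cannot reliably be recovered by integration, since pivoting contaminates acceleration with gravity. The stimulus is therefore timed from the bat's recording.

Begin by filtering to the call band and taking the Hilbert envelope. Display the segment following each call as a decibel column at the time of that call, with width equal to the call interval. Range on this echogram is half the echo delay multiplied by sound speed, about 343 m/s in air.

Select flights in which the sphere outruns the bat, producing a sharp V, and exclude gradual or masked reversals. **Time zero is the apex of the V, where closing range becomes opening range.**

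The chip supplies stimulus strength. Subtract gravity and calculate root-mean-square acceleration across the 500 ms following the first transient. Because vigorous pulls tend to elicit large responses sooner, the selected flights represent rapid escapes.

For the response, divide the 500 ms on either side of zero into 50 ms bins and calculate the share of call-interval changes that are positive. Pair flights at random 1,000 times, transferring one flight's delay between buzz start and zero to its partner's buzz. Latency is the earliest bin after zero exceeding this chance level.

The bat's insensitivity to the early motion is an inference. Measure the chip's lead on each apparatus and inspect echo strength and slope throughout it, particularly with thick thread or an irregular target. The apex also lags the first translation, so add a latency from the first slope change whenever turns are rounded or responses occur by zero. For targets that never outrun the bat, use the first abrupt slope change instead.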